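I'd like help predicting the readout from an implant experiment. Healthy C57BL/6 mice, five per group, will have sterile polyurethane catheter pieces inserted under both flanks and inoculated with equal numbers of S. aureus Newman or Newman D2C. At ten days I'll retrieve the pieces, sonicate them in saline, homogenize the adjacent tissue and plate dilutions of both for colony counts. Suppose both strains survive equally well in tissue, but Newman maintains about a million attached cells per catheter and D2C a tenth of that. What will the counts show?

The catheter counts should be about tenfold higher for Newman, at roughly 10⁶ CFU per piece against 10⁵ for D2C, while the adjacent tissue should give similar counts per gram for both strains. Incomplete recovery by sonication may lower both catheter figures somewhat, but similar recovery preserves the ratio.

Sonication samples the attached population, and the homogenate samples bacteria in the surrounding tissue. For example, if you sonicate into 1 mL and plate 100 µL of a hundredfold dilution, expect about 100 colonies for D2C. Newman would give about 1,000, so you would count its thousandfold dilution.

Could those colonies be contaminants from surgery or retrieval? To obscure the difference, stray organisms would have to reach around 10⁵ or more per catheter across several mice. A few cells picked up at retrieval would vanish at these dilutions. Any entering earlier would face an established S. aureus inoculum and a healthy immune system, and would have no reason to favour one group. With sterile pieces and ordinary aseptic technique, contamination will not change the reading.

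Expect scatter between animals, and compare log counts using the mouse as the unit, averaging its two catheters. A gap of about one log on the implants with matching tissue burdens would indicate that D2C is poorer at colonising or persisting on the catheter, while surviving normally in the host.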